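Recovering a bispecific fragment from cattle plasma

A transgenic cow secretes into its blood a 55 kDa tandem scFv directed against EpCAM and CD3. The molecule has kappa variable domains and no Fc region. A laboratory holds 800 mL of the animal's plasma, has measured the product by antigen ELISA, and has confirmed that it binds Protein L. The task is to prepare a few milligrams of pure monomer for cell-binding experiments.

The customary scheme is Protein L capture followed by size exclusion, which wrongly assumes that Protein L retains no bovine immunoglobulin. The eluate can contain bovine IgG, albumin–product complexes and a kappa-chain species of about 50 kDa that accompanies the monomer through size exclusion. Because the product lacks an Fc, Protein G can subtract most of the IgG.

Precipitate the plasma at 50% ammonium sulfate saturation and redissolve in PBS. Capture on Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2. Apply this to Protein G and **collect the flow-through**. Check product recovery, since a fragment that binds Protein G cannot be treated this way. From an IgG ELISA, calculate removal as 1 − (mass after / mass before).

Fractionate on Superdex 200, then silver-stain about 500 ng per fraction on nonreducing 8% gels. Reduction shifts disulfide-linked kappa dimers to about 25 kDa but leaves product near 55 kDa. Identify albumin by blot, because it also migrates nearby. Pool the cleanest monomer fractions, avoiding the dimer shoulder.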